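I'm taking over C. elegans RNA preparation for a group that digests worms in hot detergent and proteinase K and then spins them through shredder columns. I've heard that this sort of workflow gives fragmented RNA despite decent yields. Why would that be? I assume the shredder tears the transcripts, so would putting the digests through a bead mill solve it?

Swapping devices won't help me. Digested worms give degraded RNA with either a shredder or a mill, at yields that conceal the damage, so shearing isn't the culprit. The actual cause is unsettled: it could be the digestion buffer, heating RNA with magnesium, or the absence of RNAlater's protection. I can avoid all three without knowing which matters, and doing so gives essentially intact RNA. I'll abandon the digestion, hold the worms in RNAlater on dry ice for 15 minutes, allow 2 minutes at room temperature, then bead-mill in RLT and column-purify.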